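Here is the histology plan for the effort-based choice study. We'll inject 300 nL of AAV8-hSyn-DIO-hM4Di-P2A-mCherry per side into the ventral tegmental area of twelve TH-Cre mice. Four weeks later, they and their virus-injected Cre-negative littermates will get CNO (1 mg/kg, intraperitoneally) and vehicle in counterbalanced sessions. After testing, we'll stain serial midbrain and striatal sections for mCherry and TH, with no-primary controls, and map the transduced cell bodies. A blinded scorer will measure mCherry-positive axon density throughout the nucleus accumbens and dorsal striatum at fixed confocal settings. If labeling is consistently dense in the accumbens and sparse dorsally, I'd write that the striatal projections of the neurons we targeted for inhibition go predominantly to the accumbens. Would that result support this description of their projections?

The P2A in your construct matters here, because it means mCherry is made as a separate, soluble protein. With a receptor fusion, I would wonder whether the axonal signal reflected where hM4Di was trafficked. Free mCherry should spread through the axons of the expressing cells, and four weeks plus immunostaining should be ample to see it in the striatum. I see no good reason for it to fill accumbens branches while leaving a substantial dorsal projection invisible.

TH-Cre lines can drive expression in some neurons with little or no detectable TH, particularly near the midline. That would matter if you were calling the projection purely dopaminergic, but your sentence refers to the neurons you targeted, and those are the ones carrying the label. Your TH stain will show their makeup anyway. Spread into the substantia nigra is also possible with 300 nL, but the cell body map would reveal it, and it should add dorsal labeling, working against the result you describe.

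On the measurement side, the no-primary sections cover autofluorescence and secondary antibody background, while the injected Cre-negative littermates would reveal expression that escaped Cre control. Sampling throughout both regions, with fixed settings and a blinded scorer, makes it unlikely that you would miss a dorsal territory or favor the expected answer. The dorsal striatum is larger, so a slight density difference would be hard to interpret, but you are making the claim conditional on a consistent contrast between dense and sparse labeling. These neurons may well project to cortex or amygdala too, but you have limited the description to their striatal projections, and you aren't claiming that the accumbens mediates any effect of CNO.

So yes, I am confident that this result would support your description. Go ahead with the histology as planned, and use that sentence if the pattern holds.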